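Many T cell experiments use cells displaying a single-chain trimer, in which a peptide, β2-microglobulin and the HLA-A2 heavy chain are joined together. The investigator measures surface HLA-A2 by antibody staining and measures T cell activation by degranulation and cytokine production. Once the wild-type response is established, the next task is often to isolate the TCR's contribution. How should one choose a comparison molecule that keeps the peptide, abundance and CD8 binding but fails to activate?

Begin with how a response arises. Activation depends on the number of surface complexes, on how well each engages the TCR, and on help from CD8. A valid control must remove the second factor while holding the other two steady.

T cells need very few good ligands, and a transfectant displays a great many. A partly impaired ligand can therefore still activate. Because each TCR and peptide make their own set of contacts, a hotspot mapped elsewhere, such as K66A, may give only that partial impairment. K66A can disturb abundance too, possibly because a linker keeps the peptide nearby without ensuring that it binds well in the groove.

Reasoning alone cannot identify a better residue, but experience favours V152E, counted from the start of the mature heavy chain. This α2-helix change can silence unrelated receptors while sparing expression and CD8 function. The procedure then follows from the three factors.

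1. Recognition can be lost only where it existed, so make V152E, and any other helix mutants you can afford, in the cognate trimer.
2. Effector functions have different thresholds, so measure CD107a, IFN-γ and TNF after about three hours with transient transfectants. All must equal the untransfected background.
3. Scarcity can imitate silence, so confirm the result in stable clones matched to wild type at high expression. High density also encourages TCR-like antibodies to cross-react, so control any such staining with an irrelevant-peptide trimer.
4. Lost CD8 binding can imitate silence as well, which is why D227K/T228A seems inactive until neighbouring HLA-A2 supplies that binding. Check that your mutation, in a nonstimulatory trimer, still enhances the response to a little coexpressed agonist.

These steps establish absent activation, without proving absent binding or an unchanged peptide conformation. The case for V152E rests on two specificities in CHO cells, so repeat them for each TCR and do not assume it carries over to other alleles.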